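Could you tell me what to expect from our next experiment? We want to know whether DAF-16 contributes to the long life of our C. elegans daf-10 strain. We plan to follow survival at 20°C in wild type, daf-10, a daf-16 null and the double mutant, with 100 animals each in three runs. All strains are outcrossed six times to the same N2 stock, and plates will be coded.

Most people would first ask about background mutations, but your outcrossing reasonably covers that. I looked instead for an indirect signal that could stay silent while the protein does its job. Some DNA-based cortisol sensors bind their target without any electrical response, probably because the DNA already has its bound shape at that temperature.

Your mutant invites a similar mistake. Young adults leave the standard DAF-16 reporters sod-3 and mtl-1 uninduced and mainly lower repressed targets, so expression work needs both gene classes and genetic follow-up. But that error requires a proxy between the question and the measurement, and you have none. You are removing the gene and measuring lifespan itself.

Expect daf-10 to outlive wild type, and most of that advantage to disappear when you compare the double mutant with the daf-16 null. Go ahead with those four strains and your usual survival analysis.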